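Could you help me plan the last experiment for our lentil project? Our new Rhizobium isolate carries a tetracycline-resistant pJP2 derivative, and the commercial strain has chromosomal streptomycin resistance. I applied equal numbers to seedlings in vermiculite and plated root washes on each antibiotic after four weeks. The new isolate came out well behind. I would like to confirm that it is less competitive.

Most people would add replicates, but those would repeat any undercount. Some wild isolates shed pJP2 despite its par genes, and half retention mimics a twofold disadvantage.

Instead, grow your marked isolate alone on lentil for four weeks without antibiotic. Plate nonselectively and patch at least 100 colonies onto tetracycline. If nearly all grow, trust your counts. Otherwise, identify doubly sensitive colonies from the mixture by strain-specific PCR and restore them to their strain's tally. Failing that, divide tetracycline counts by the retained fraction as an approximation. Only a remaining deficit suggests weaker competition.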